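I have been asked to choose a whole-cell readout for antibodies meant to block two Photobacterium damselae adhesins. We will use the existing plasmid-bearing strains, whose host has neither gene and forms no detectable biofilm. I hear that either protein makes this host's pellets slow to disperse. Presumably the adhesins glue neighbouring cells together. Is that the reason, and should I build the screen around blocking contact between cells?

I can count on the slow dispersal in this host, but my explanation is a guess. Cells might grip one another, the pellet might cling to the plastic, or it might pack differently. A screen built on cell contact could therefore be aimed at something these proteins do not do. Settling and crystal violet are no use either, because neither adhesin detectably shifts them and an antibody would have nothing to reverse.

So I will measure the known effect directly.

1. I will grow expressing and empty-vector cultures to late exponential phase and dilute them to OD600 0.5 in growth medium.
2. I will give each strain test antibody, irrelevant antibody or buffer. Antibodies can cross-link cells, so Fab fragments may be worth trying too.
3. I will pellet 5 mL portions in 15 mL tubes at 3,220 g for 5 minutes at 4 °C.
4. Without decanting or disturbing them, I will roll the tubes at 33 rpm at room temperature, taking triplicate supernatant OD600 readings at 0, 30, 45, 60, 90 and 120 minutes.
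5. I will then resuspend each pellet completely and compare total OD600. Any mismatch sends me looking for uneven growth, lysis or remaining clumps before I read anything into the curves.
6. I will do at least three independent experiments and compare areas under the curves by one-way ANOVA and Tukey's test.

The buffer tubes should show the expressing strains clouding their supernatant more slowly than the control. Whether any antibody closes that gap is what I have to find out. If one does, and the irrelevant antibody does not, I can say that it reduces resistance to dispersal without knowing which contact it disturbs.

I will build the screen on pellet dispersal and take "blocks binding between cells" out of its aims.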